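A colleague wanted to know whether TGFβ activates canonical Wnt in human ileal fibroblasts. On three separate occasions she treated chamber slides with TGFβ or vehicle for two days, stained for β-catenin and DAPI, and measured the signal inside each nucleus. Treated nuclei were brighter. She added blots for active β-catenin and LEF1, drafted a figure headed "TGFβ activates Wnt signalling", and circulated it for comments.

The figure does not yet support its heading. TGFβ can make a fibroblast accumulate β-catenin everywhere, brightening the nucleus without inducing canonical transcription. Active β-catenin and LEF1 can rise in the same circumstances, as can TCF7 and collagen I. The key missing measurement is the cytoplasm, since dividing by it cancels a proportional increase. She should proceed as follows.

1. Repeat the staining with a whole-cell dye. Include vehicle, secondary-only cells, APC siRNA and non-targeting siRNA.
2. Segment nuclei from DAPI and cell outlines from the dye. Remove the nucleus from each outline to define cytoplasm.
3. Measure mean β-catenin in both regions, and obtain a background for each from the secondary-only cells. Uncorrected uniform background pushes ratios towards one, most strongly in dim cells.
4. Compute **(nuclear mean − nuclear background) / (cytoplasmic mean − cytoplasmic background)** cell by cell.
5. Summarise each condition within each independent experiment, and make a paired comparison of TGFβ with vehicle.
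6. Present nuclear intensity, cytoplasmic intensity and the ratio together.
7. Establish that APC knockdown raises the ratio, and by how much, because true activation also increases cytoplasmic protein.
8. If TGFβ alters spreading, confirm that a ring of cytoplasm around the nucleus gives the same answer.

Should nuclear intensity and the ratio climb together, the images support her heading. Should both compartments brighten while the ratio stays put or slips, it ought to read "β-catenin accumulates without nuclear enrichment".

This approach rests largely on one cell line at one time point and supplies no numerical threshold. Its sensitivity to weak, transient or ligand-driven activation is unknown, and it says nothing about noncanonical signalling. Laboratories have also reached differing conclusions, so she should test hers with AXIN2 expression or TOP/FOP, holding serum constant across conditions.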